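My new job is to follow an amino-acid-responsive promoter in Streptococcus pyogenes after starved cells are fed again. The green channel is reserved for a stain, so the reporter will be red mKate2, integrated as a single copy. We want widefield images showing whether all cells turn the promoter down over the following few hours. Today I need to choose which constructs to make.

I'd normally add an ASV ssrA tag without thinking. With single-copy mNeonGreen, though, ASV leaves cells of at least one S. pyogenes strain almost dark under widefield illumination. The LDD ending keeps them visible, and its cultures still shed about half their fluorescence in three hours once translation is blocked. mKate2 may behave differently, so this tells me where to begin and what to test.

I'll make mKate2 with the native tag ending in LDD, plus untagged and promoterless versions, all spectinomycin-sensitive. Only the untagged one will count as stable.

With the promoter active in my own medium, I'll image cells at OD620 0.2, add 100 µg/mL spectinomycin or water, and image fresh samples three hours on. I want blocked LDD cells to be about half as bright but clearly above promoterless cells, while blocked untagged cells hold fairly steady.

A pass earns one real refeeding trial beside the untagged strain, since renewed growth will dilute either reporter. If the signal is merely weak I'll increase exposure and retest, and otherwise I'll measure mRNA. LDD goes on today's order.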